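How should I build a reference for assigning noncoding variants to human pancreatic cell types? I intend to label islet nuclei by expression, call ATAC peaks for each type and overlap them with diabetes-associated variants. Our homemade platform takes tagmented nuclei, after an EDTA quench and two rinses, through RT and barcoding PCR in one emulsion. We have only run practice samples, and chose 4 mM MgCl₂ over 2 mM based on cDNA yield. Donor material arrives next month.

Your overlaps will depend on detecting weak peaks in uncommon cell types, and choosing magnesium by cDNA yield puts those at risk. The higher concentration tends to lower the fraction of ATAC reads in peaks (FRiP). Most likely, transposase that escaped your rinses resumes cutting once nuclei lyse, and spare adapters seed unwanted amplification.

You can keep the RNA benefit. Make your 4 mM master mix so that droplets also receive 1 µM decoy DNA and 0.5 µM blocker. The decoy mops up Tn5 and must be a duplex your primers cannot amplify. The blocker is complementary to the Tn5 adapter and needs a capped 3′ end so polymerase cannot extend it. Either may suffice alone. Using both is at least as good, although synergy is unproven.

Don't assume these amounts transfer to human islets. Split a practice sample into five reactions: 2 mM, 4 mM, and 4 mM plus each additive separately and together. Equalize depth, then check that the pair brings FRiP near the first reaction while keeping the second's UMIs per nucleus. Low RNA–ATAC cross-contamination cannot substitute for this test.

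Once that passes, run your donors, call peaks per cell type and intersect your variants.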